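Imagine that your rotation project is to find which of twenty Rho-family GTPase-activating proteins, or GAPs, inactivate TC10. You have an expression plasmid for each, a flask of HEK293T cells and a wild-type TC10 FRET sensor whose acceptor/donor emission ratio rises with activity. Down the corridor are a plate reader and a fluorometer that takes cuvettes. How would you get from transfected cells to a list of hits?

Many of you would starve the cells to quiet them, trypsinize them, put them on ice and fill a cuvette. But think about what you are asking a GAP to do. It has to lower a signal, and in HEK293T cells handled that way the TC10 sensor is already at baseline. You could collect twenty clean spectra and miss every real inactivator.

In fixed, attached monolayers, the same sensor reads nearly fully active. The drop probably comes from losing adhesion, although taking away serum could explain it too. So your biggest decision is to keep these cells both attached and unstarved.

Here is the procedure. First, grow the cells on plates coated with poly-L-lysine. Second, transfect the sensor together with each candidate. Set aside wells for sensor alone, your reference, and for sensor plus p50RhoGAP, which lowers the TC10 signal in this preparation and gives you a positive control. Third, wait 48 hours, leaving the serum in. Fourth, fix the cells where they sit, using 1.0% formaldehyde in phosphate-buffered saline, or PBS, for 15 minutes. Fifth, wash twice with PBS. Sixth, read the plate immediately and divide acceptor emission by donor emission. A ratio below the reference marks a hit, though co-expression alone cannot tell you that the protein acts directly on TC10.

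What if you later want activators, the GEFs? Now that high signal leaves little room, and the suspension becomes useful. Starting 48 hours after transfection, serum-starve for 6 hours in medium with 2.0% bovine serum albumin. Wash with PBS, trypsinize briefly, resuspend in cold PBS and hold the cells on ice, unfixed. Then look for a rise over sensor-only cells treated identically.

For your twenty GAPs, though, you need a signal that can come down, so start by coating plates.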